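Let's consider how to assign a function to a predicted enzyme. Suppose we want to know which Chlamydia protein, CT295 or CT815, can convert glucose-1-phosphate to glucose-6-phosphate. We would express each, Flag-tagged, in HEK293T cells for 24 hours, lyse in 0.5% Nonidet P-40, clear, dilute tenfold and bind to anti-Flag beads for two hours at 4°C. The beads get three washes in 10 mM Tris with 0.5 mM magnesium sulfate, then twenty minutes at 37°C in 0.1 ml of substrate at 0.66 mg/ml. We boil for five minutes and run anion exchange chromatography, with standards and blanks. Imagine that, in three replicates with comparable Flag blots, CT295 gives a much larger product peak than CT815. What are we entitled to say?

The column tells me how much material elutes with the glucose-6-phosphate standard, regardless of what made it. Anion exchange can resolve the two glucose phosphates, and standards and blanks cover product already contaminating the substrate. Brief boiling would not move the phosphate from position 1 to position 6, so a substantial new peak means enzyme activity.

Could that enzyme be human? HEK293T cells have their own phosphoglucomutase, and three mild washes might leave a trace. But if neither bacterial protein were active, I would expect similar small peaks from both preparations, since the cells, beads and washes are the same. To produce a much larger peak repeatedly, the soluble host enzyme would have to associate selectively with CT295. That is possible, but much less likely than a predicted mutase doing the chemistry itself. A catalytic serine mutant would test it formally, while beads from untransfected lysate would show whether any small CT815 peak is just background.

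I also wonder whether activity could be hidden. These mutases need a phosphorylated active site, usually maintained by a sugar bisphosphate, and none is deliberately added. CT295 evidently has enough activation to work, but comparable Flag blots do not show that CT815 is equally folded or phosphorylated. That limits what I can conclude from its weak signal without undermining the positive result.

I would say that CT295 has phosphoglucomutase activity, converting glucose-1-phosphate to glucose-6-phosphate much more effectively than CT815 under these conditions, and is the likelier of the two to perform that job in Chlamydia. I would not claim that CT815 is incapable of the reaction, or treat a single twenty-minute endpoint as a ratio of catalytic rates.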